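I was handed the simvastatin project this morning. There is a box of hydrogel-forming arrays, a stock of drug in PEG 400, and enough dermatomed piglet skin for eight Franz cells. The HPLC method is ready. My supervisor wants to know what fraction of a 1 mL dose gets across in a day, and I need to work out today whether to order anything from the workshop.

Delivery in these runs depends on water from the skin swelling the needles, since PEG 400 scarcely does so. If I just rest a mesh weight on top, some arrays could lift early and give me meaningless zeros.

I will therefore order rigid open grids and 0.5 mm spacer rings. The ring goes around the inserted array to give swelling room, the grid goes across it, and the cell clamp locks both in place before I flood the donor. The gap is only a starting guess, so I will first check that our needles swell and stay embedded.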